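A contact assay is meant to tell how much insecticide kills an insect. On citrus psyllids, though, a greasy compound in plain solvent can look useless. A little surfactant uncovers its activity, probably by improving wetting and entry at the waxy cuticle.

I find something similar in magnetic resonance of fungi. A radical solution should strengthen the wall signals, but steeping the mycelium can achieve nothing. Grinding the two together works, probably by bringing the radical among the crowded polymers. In each, a sound reagent apparently stalls short of its target.

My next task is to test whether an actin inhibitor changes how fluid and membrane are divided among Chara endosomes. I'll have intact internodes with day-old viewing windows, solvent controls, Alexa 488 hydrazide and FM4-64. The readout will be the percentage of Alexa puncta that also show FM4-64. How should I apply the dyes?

I also have reagents on one side of a dense coat and their destination on the other, so slow transit could pass for a biological negative. The algal wall is my cuticle, and it probably hinders each dye differently. A quick warm pulse would leave early vesicles with one colour, giving false sorting against which to judge the drug.

Surfactant might disturb the membrane, and grinding is out. What serves in Chara is cold, which halts uptake while the lagging dye presumably catches up. I'll prechill for ten minutes, then load 2 mM Alexa and 10 µM FM4-64 together for 45 minutes on ice. Following a ten-minute cold wash, I'll check that the cytoplasm is free of puncta. Only then will I start the 40-minute room-temperature chase, with inhibitor or solvent.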